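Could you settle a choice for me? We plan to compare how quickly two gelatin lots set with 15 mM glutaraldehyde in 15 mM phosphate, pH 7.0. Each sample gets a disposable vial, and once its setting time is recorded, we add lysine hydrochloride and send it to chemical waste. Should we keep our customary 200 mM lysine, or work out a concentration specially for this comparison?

Keep the 200 mM. A generous excess does invite the question of whether you have overshot, since reactions driven too hard can become less productive. With this much glutaraldehyde, lysine hydrochloride forms coloured product fastest near 50 mM and more slowly at 200 mM, probably because of the accompanying salt. Where a quench defines the end of cross-linking, that could leave samples reacting longer than intended.

Your quench may well be slow too, but you have your number before the lysine goes in, and no vial is reused. Nothing it does can change which lot sets first. Time both lots at the same temperature, add your usual lysine, and dispose of the vials as planned.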